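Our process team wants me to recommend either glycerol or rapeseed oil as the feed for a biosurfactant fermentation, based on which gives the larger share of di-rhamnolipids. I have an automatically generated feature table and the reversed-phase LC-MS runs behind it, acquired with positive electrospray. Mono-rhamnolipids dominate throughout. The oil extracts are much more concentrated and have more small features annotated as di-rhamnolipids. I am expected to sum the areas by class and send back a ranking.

First I will overlay every di-rhamnolipid trace on that of the mono-rhamnolipid with identical chains, and count both only where each has its own peak. For C10-C10 sodium adducts, that means m/z 673.3770 against 527.3191. The genuine two-sugar compound normally leaves a C18 column sooner.

My concern is that the source can apparently put an extra rhamnose on a mono-rhamnolipid. In principle, concentrated samples would favor this, so simply summing the table could reward oil for an artifact. A faint heavy signal with the same apex and shape as its dominant partner stays out of my di-rhamnolipid total for now. Nor will I reassign the large partner as its fragment, which would move the main product into the wrong class.

Sugar loss does happen, though, and there is no established intensity cutoff. Evidence for addition is also limited. I will confirm with standards that our gradient separates the classes, and inject pure mono-rhamnolipid at the oil extracts' concentration to see whether the heavy ion appears. Disproportionate fading on dilution would only be supporting evidence. Then I can rank the feeds using accepted peaks.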